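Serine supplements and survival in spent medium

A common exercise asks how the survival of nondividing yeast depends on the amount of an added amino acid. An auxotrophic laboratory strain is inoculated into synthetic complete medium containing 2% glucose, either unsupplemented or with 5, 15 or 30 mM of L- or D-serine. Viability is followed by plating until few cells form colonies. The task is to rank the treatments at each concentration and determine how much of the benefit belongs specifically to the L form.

Treat each concentration as a separate comparison. At 5 mM, expect L > D ≈ unsupplemented. At 15 and 30 mM, expect L > D > unsupplemented, with the gap between isomers widening because only the L response continues to rise.

It is natural to assume that D-serine does nothing, since it cannot satisfy a serine requirement and, at 10 mM, leaves acidification unchanged. Neither property establishes that survival is unaffected. Inactivity must be measured at the dose in use.

Let L, D and U be the mean lifespans with each isomer and without supplement. Calculate these quantities and their confidence intervals.

| Quantity | Formula |
|---|---|
| Total benefit | L − U |
| Activity of the D control | D − U |
| Stereospecific advantage | L − D |

The last equals the first only when D − U is zero. Genetic requirements likewise need testing dose by dose, against each mutant's own unsupplemented culture.

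The evidence for these rankings is narrow. Repeat the titration after changing the strain or medium, buffering the cultures, or transferring cells to water.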